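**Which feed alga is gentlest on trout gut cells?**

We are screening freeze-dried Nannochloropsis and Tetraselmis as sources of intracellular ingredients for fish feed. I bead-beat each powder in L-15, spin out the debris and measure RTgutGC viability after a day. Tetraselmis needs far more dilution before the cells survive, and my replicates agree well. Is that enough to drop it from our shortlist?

Most people would start by ranking those dilutions, but your lysates also contain whatever culture liquid dried onto the algae. That can create a large apparent species difference, and spinning cannot remove it once dissolved.

Rinse both powders before breaking them. Gently mix 0.5 g into isotonic medium to make 5 mL, pellet as slowly as practical, and collect the liquid. Do this twice. Make back up to 5 mL, bead-beat at 4°C, verify breakage and spin for 10 minutes at 200 × g.

Treat that stock as 10% w/v. Compare it with unrinsed stock for a full day, using tenfold dilutions from 1% to 0.0001%, then narrow the interval. The gap may shrink or vanish, and no common correction factor predicts it.

Salts are an unproven explanation, and the evidence comes from short mammalian exposures, so test your rinses at matching doses. A toxic final rinse calls for another. Measure protein and pigment in rinses and extracts to catch leakage. If fish will eventually eat whole powder, both fractions count.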